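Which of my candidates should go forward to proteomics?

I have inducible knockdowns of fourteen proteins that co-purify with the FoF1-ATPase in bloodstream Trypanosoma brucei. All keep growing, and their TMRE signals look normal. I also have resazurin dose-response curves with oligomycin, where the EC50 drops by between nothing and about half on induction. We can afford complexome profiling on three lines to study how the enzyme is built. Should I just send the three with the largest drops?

Best answer: I would rescreen with carboxyatractyloside before spending that money. The enzyme has so much reserve that growth and TMRE can survive loss of over 90% of a subunit. Even a strong knockdown may move the oligomycin EC50 only about twofold, so your ranking could be largely noise.

Carboxyatractyloside blocks the ADP/ATP carrier, which delivers the ATP that the enzyme hydrolyzes, and it can give shifts of tenfold or more. Cells with few complexes probably cope badly with a restricted supply, although that explanation is unproven.

1. Try both drugs on parental cells and a viable knockdown of a known subunit such as OSCP, with and without inducer. Choose by shift relative to replicate scatter, whatever the potency.
2. Check price and solubility. Intact cells can need millimolar carboxyatractyloside, even though 1 µM works after permeabilization.
3. Induce for about four days, adjusting by growth curves and immunoblots. Examine any line that starts dying early and directly.
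4. Put induced and uninduced cells on one plate, each with drug-free wells. Use nine or ten threefold-spaced doses, taking the highest from your pilot.
5. Read resazurin and divide the uninduced EC50 by the induced EC50. If uninduced cells never reach half inhibition, report a lower bound. Set your cutoff from the spread of parental log ratios.
6. Check hits on blue native immunoblots for loss of monomers and dimers, and for the free F1 that accumulates with Fo defects. Blot for the carrier too, because faults in ATP supply could also score. Then measure ATP-driven polarization with safranin O in permeabilized cells.

Pick your three from those confirmed hits, using the gels to judge severity. Shift size does not tell you how much complex is gone. The evidence is also thin and limited to structural subunits, so a negative result does not rule out an assembly factor.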